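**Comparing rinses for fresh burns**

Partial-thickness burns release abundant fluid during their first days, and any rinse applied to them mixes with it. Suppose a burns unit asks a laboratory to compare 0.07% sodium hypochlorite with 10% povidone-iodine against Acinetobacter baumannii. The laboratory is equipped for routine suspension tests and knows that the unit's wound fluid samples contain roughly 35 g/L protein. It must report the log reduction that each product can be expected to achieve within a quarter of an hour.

Most workers would reach for the standard dirty load, because 3% albumin with 3% erythrocytes seems close to the fluid's protein content. That choice can cost dilute hypochlorite a couple of logs relative to equally diluted exudate, while scarcely affecting povidone-iodine. Retreating to the clean load favours hypochlorite by several logs instead. What counts is the kind of organic matter: red cells seem to quench chlorine excessively, and albumin lacks the reactivity of exudate's degraded proteins.

A better imitation delivers peptides with the bacteria. Dissolve 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, adjust to pH 7.2, sterilize, and suspend the organisms in it. Hold one part with one part of 3 g/L bovine albumin for two minutes. Eight parts of antiseptic then bring peptone to 2 g/L and albumin to 0.3 g/L. Neutralize aliquots after 1, 5 and 15 minutes, running both conventional loads alongside.

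This model has had little checking, and none for undiluted exudate, bleeding or biofilm. Where possible, confirm it against pooled acute fluid under conditions giving incomplete killing.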